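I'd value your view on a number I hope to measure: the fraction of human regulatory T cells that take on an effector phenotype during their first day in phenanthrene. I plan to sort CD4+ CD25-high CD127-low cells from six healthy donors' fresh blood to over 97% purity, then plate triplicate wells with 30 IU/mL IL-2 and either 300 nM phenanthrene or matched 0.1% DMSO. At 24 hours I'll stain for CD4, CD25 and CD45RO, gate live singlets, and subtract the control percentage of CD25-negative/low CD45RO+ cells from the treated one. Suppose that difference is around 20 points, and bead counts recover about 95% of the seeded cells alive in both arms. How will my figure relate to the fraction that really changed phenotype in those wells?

The detail I notice first is the remaining 3% or less of your sort, because some of those cells will be conventional memory T cells that already sit in your CD25-negative/low CD45RO+ gate. Could phenanthrene be expanding them and making it look as though regulatory cells had changed?

Let me take the worst case, in which every contaminant is such a cell. Going from 3% to about 23% requires nearly an eightfold increase, or three doublings, within 24 hours. Resting human T cells fresh from blood generally need more than a day to complete their first division even with strong receptor stimulation, and you are giving them only modest IL-2. Even if every contaminant somehow divided once, that would add only about three points.

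The bead counts point the same way. You recover about 95% of the input alive in both arms, so an extra 20 points of newly born cells would need a closely matching loss of regulatory cells to hide it. Selective death alone cannot do it either, since losing 5% of the cells would lift a 3% population only to about 3.2%. So I'm comfortable that the cells entering the gate were there at plating and changed their markers.

The subtraction then removes both the starting contaminants and any drift caused by culture or DMSO, since the two arms come from the same sort. Correcting for purity and the few lost cells would move the result by only about a point.

Your figure should therefore be a good estimate of the real change: about one in five regulatory cells acquired the CD25-negative/low CD45RO+ phenotype during that day because of phenanthrene, over and above any that did so in vehicle. Average the triplicates within each donor, and report the mean and confidence interval of the six paired differences.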